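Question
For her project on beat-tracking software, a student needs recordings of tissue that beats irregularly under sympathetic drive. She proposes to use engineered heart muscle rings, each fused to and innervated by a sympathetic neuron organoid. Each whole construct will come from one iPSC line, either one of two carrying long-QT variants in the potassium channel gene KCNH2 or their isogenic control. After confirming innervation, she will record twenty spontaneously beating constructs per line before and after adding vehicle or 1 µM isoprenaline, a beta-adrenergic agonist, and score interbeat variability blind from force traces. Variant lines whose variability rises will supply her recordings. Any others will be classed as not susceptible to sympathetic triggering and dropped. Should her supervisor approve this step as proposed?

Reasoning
The student mainly needs irregular traces, so a positive result would serve her whatever its mechanism. Twenty constructs per line, paired recordings, vehicle and blind scoring should reveal an effect large enough to be useful. The expensive mistake would be a false negative, because she has only two variant lines to lose.

Too little drug is an unlikely cause. Isoprenaline typically acts on engineered muscle at nanomolar to tens of nanomolar concentrations, so 1 µM should be near saturation, and it should penetrate a thin ring within minutes.

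Strong, uniform stimulation could itself hide irregularity, however. It increases calcium entry, favouring afterdepolarizations, but also speeds beating and recruits the slow potassium current. If the rate rises from 40 to 80 beats per minute, the cycle falls from 1.5 to 0.75 seconds, removing the long pauses known to favour arrhythmia in KCNH2 disease. A susceptible ring might become more regular.

Would its nerves do the same thing? They release noradrenaline and cotransmitters within seconds at scattered endings, so neighbouring regions receive unequal drive. Moreover, each whole construct comes from one line, which means the neurons carry the variant too. KCNH2 channels are known to help restrain firing in neurons, so part of the defect could be excessive transmitter release. Bath isoprenaline bypasses that step, and by saturating the muscle's beta response it would mask differences in what the nerves deliver. Confirming innervation shows that the connection exists, but the proposed challenge never tests it.

I cannot say that either line will behave this way, but I am confident that a negative isoprenaline result cannot establish resistance to sympathetic triggering.

Her supervisor should therefore withhold approval of the rule for dropping lines. Have her first stimulate the neurons in the same constructs, for example with brief electrical trains confined to the organoid, using a rate change in the isogenic control to show that stimulation works. She can give isoprenaline after recovery and keep any variant line that becomes irregular under either challenge.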